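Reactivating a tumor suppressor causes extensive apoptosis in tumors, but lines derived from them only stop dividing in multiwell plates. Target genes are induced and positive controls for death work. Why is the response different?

Most likely the suppressor is doing the same thing in both places, but the environment decides whether the cells die, and I'd suspect growth on plastic first. Restoring p53 can merely arrest lung tumor cells in a monolayer, yet cause both arrest and apoptosis in 3D matrix, as in a tumor. This doesn't hold in every system, so check it in your lines. Cultured cells also have abundant serum factors, glucose and oxygen, all of which support survival signaling. Tumor cells are often short of these and sit closer to the apoptotic threshold. Your controls show that the death machinery works, but not that the suppressor can trigger it on plastic.

The next possibility is that death in the tumor needs other cells. Arrested cells can be killed by NK cells or T cells, or die when their blood supply regresses. Third, establishing the lines may have selected for cells that favor arrest. Also check that you aren't missing late or detached dead cells, by imaging for four or five days with a caspase reporter and no medium changes.

I'd first embed several lines in 3:2 Matrigel and medium, allow 48 hours for colonies to form, then reactivate, with monolayers alongside and uninduced controls in both formats. At 72 hours, stain intact gels with calcein AM and ethidium homodimer, since extraction can lose dead cells, and fix parallel gels for cleaved caspase-3. Look for both death readouts to rise, beyond the centers of large colonies, where cells die anyway.

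If they still only arrest, try 0.5 to 1% serum, about 1% oxygen, low glucose, and spheroids in low-attachment plates. Test these separately, then combined, each with an uninduced control. Read cleaved caspase-3 or annexin V at 24, 48 and 72 hours, including floaters, since ATP and MTT assays confuse arrest with death. If death appears, see whether adding back IGF-1 or attachment rescues it. A low dose of navitoclax is a useful shortcut, because killing only after reactivation suggests that BCL-2 family proteins are holding the cells back.

The most decisive test is to put the lines back into mice and reactivate in established tumors. If apoptosis returns, the environment is responsible, and comparing immunocompetent with NSG hosts tests the lymphocyte contribution, provided the lines are syngeneic. If they only arrest, suspect selection in culture and move to fresh tumor cells or organoids.

Before that, stain any early tumor sections you have for cleaved caspase-3, CD31 and CD45. Death far from vessels suggests metabolic stress, while death that follows infiltration points to immune killing.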